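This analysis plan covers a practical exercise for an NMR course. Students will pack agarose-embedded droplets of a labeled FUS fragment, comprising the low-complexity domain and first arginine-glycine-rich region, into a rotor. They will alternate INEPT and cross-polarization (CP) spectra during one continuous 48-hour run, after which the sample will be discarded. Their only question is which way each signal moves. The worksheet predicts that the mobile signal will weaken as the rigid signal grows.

The ordinary expectation suits this exercise. It breaks down for this fragment over weeks, when INEPT becomes sharper and more intense despite the accumulated solid. That late behavior is not consistent across labs and would need checking in any longer project. This run ends at 48 hours, within the period when INEPT dips and CP grows in agarose, so a direct comparison of early and late spectra is enough.

1. Note the packing time, bring the sample to 278 K and 17 kHz spinning, and begin as soon as conditions are stable. Solid appears within hours, so some CP signal in the first spectrum is normal.

2. Alternate the two experiments until the run ends. Hold the scan count, recycle delay, receiver gain and transfer settings constant for each.

3. Process all spectra of a given type identically. Integrate a fixed aliphatic protein region that avoids the agarose peaks.

4. Divide each integral by the mean of the last few in its own series, and plot the results against time since packing.

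5. Estimate the scatter from neighboring spectra late in the run, when change is slow. The INEPT decrease can be only about a tenth, so average adjacent spectra if the scatter is more than a few percent.

6. For each signal, subtract the mean of the first few points from the mean of the last few. Call it an increase or a decrease if the difference exceeds about twice its standard error, and otherwise call it unresolved.

7. State the two directions as changes in signal. Converting them to amounts of protein would require calibration, which the question does not call for.

The worksheet will keep its prediction, and students will read growing CP with a modest INEPT decline as the early aging of the droplets.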